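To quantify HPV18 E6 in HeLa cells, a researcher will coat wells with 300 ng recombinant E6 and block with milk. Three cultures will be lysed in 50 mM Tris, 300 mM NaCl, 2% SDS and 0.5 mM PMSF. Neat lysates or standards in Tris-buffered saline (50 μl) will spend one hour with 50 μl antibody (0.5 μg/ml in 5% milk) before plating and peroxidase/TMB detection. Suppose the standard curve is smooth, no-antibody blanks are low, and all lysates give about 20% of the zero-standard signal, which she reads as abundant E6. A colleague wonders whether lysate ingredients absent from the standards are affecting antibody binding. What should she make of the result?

In a competitive ELISA, anything that keeps antibody off the plate looks like antigen, so let's see what the antibody meets. After mixing, we have about 150 mM NaCl and 25 mM Tris from the lysate, which are harmless. PMSF is at most 0.25 mM, and neither it nor its trace of solvent should matter. But we also have 1% SDS, about 35 mM, sitting for an hour with just 25 ng of antibody. The standards contain none.

How much would it take? Antibody binding often suffers at roughly 0.05 to 0.1% SDS, and we are ten or more times above that. The milk helps somewhat, since its roughly 0.9 mg of protein binds part of the 1 mg of SDS. However, it could absorb most of that only by becoming heavily coated with detergent itself, and the antibody shares the same solution. When we plate the mixture, SDS can also strip blocker and coated E6 from the plastic. Both effects lower the signal and could readily account for an 80% loss. Washing should remove the detergent before the detection reagents arrive.

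Do our controls help? The smooth curve shows that the assay works in Tris-buffered saline, and the blanks show that background is low. Agreement among three cultures is just what a shared buffer would produce. HeLa does express E6, but at low levels, so real competition is the less likely explanation for such strong inhibition.

She should treat the result as probable SDS interference and report no E6 concentration from it. We would first run lysis buffer alone and an HPV-negative lysate, expecting both to suppress the signal similarly. She can then use a mild nonionic lysis buffer, or remove the SDS, prepare standards in matched negative lysate, and confirm spike recovery and parallel dilution before quantifying.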